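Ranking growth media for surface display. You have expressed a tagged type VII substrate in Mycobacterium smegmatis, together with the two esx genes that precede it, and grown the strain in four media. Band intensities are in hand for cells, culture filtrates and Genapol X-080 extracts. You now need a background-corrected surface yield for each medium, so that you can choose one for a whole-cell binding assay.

Subtracting a secretion motif mutant's extract band is the standard correction, but it can erase real yield and scramble the ranking, because such mutants may stop releasing protein while staying fully extractable. Build the blank by deleting both upstream esx genes, leaving the promoter, ribosome-binding site and tagged substrate intact. Evidence for this choice comes from one substrate, so confirm in each medium that the blank has clear signal in cells and none in extract or filtrate. Only then subtract its extract lane and rank the media per equal cell mass.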